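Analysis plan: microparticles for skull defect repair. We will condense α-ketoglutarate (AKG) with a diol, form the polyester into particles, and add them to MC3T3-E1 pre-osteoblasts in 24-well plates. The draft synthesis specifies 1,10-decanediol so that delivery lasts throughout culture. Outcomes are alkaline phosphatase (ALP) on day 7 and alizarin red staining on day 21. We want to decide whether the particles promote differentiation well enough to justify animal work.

The primary formulation will be changed to 1,8-octanediol, because the diol can determine the direction of the response. Pre-osteoblasts engulf these particles, and each AKG released brings one diol with it. Decanediol particles can suppress ALP and amplify macrophage inflammation, whereas octanediol particles favor differentiation.

We will stir equimolar AKG and octanediol at 120 °C under vacuum for 36 hours without catalyst, precipitate from dichloromethane into methanol, and emulsify. Each size will be titrated separately, around 60 µg per well for homogenized particles and 20–30 µg for the smaller, typically more active sonicated ones.

A formulation advances only if both ALP and mineralization exceed untreated, diol-only and size-matched PLGA controls. Macrophage cytokines will be assessed with and without lipopolysaccharide, with little change expected.

Maximum diol concentration in mM will be reported as dose in µg/mL divided by 256. A low value will not establish safety, since uptake may concentrate exposure inside cells. Evidence for this diol choice is limited, so we will check proliferation with both free diol and finished particles.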